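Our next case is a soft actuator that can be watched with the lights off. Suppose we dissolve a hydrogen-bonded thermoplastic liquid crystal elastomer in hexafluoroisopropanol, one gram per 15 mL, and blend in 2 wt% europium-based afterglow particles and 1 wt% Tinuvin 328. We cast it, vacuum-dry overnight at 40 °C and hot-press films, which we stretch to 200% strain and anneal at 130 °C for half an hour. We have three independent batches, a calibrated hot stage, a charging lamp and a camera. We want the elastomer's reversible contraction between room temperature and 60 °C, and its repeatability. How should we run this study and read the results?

We might wonder whether the particles disturb the ordering that drives contraction. Being roughly three times denser than the polymer, they occupy only about 0.6% of its volume, and as micron-scale solids they contact very few chains. That is too little to shift the transition or stiffness appreciably.

We therefore mark strips from each batch, charge the glow and photograph them against a scale at room temperature and 60 °C, letting the length settle each time. After a conditioning cycle, we run about ten more, recharging as needed. Contraction is the cold length minus the hot length, divided by the cold length. Its mean gives the elastomer's reversible stroke, while recovery on cooling and the spread across cycles and batches give its repeatability.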